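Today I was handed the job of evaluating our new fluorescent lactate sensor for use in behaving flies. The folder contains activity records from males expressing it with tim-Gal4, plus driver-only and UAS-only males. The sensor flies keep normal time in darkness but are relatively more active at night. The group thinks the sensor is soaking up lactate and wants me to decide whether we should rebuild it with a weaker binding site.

I should compare the sensor with unrelated proteins under tim-Gal4 before recommending a rebuild. With this driver, proteins having nothing to do with lactate can tilt day/night activity and still leave period and rhythm strength normal. Our existing controls express nothing from UAS, so they cannot tell me whether this particular protein matters.

I'll drive lacZ, luciferase and the sensor, matching background, copy number and, if available, vector and insertion site. With the outcrossed driver and each outcrossed UAS line, that makes seven genotypes. I need about 32 males of each in one run, with five days of light-dark followed by at least four of darkness.

Within each condition, I'll inspect mean day and night activity and calculate (day − night)/(day + night) per fly. Comparing lacZ and luciferase with their parents will size the general effect. Then comes ANOVA with Tukey's test: does the sensor consistently differ from both, and from its parents, beyond any UAS-only differences?

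If they reproduce its shift, I have no evidence for blaming lactate binding. I won't blame disturbed protein homeostasis either, since that explanation remains untested.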